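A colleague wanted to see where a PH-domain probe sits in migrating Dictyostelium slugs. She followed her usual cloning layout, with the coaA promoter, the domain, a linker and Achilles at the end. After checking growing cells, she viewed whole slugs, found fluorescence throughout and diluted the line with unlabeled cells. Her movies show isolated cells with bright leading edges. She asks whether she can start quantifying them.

She can proceed. A terminal tag raises concern when it is mNeonGreen, which can fade badly by the slug stage if its C-terminus is free. Her tag is Achilles, which stays bright in that position, so there is no reason to reverse the fusion. Labs differ on the fading, making a look at one's own undiluted slugs worthwhile, and she has already done that. She should subtract background, calculate leading-edge-to-cytosol ratios and summarize them by slug, with the customary checks for aggregates and agreement with an independent marker.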